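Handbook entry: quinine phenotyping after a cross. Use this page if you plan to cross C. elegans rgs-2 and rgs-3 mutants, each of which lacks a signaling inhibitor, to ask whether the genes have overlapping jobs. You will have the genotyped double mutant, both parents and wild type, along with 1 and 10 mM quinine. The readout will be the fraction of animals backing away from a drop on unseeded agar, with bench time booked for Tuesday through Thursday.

1. **Schedule both doses at 10, 30, 45 and 60 minutes off food.** Both single mutants avoid 10 mM poorly at 10 minutes, but by 30 they avoid it normally and are hypersensitive to 1 mM. The double reaches equal hypersensitivity around 45 minutes and normal strong-dose avoidance around 60. Testing only 1 mM at 30 minutes can therefore make the mutations seem to cancel.
2. **Transfer well-fed young adults to unseeded plates at staggered times.** Each plate needs its own clock to keep its wait accurate.
3. **Include wild type and buffer controls at every point.** These supply the normal response and the background reversal rate.
4. **Place the drop ahead of a worm moving forward.** Count reversal within four seconds of contact, so everyone scores alike.
5. **Use at least 40 fresh animals per condition across the three days.** This avoids prior exposure and samples daily variation.
6. **Plot response against time for each dose.** The series costs about eight times as much work as one dose at one wait, but separates late responses from missing ones. Judge the genes from the complete curves.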